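A psychologist would naturally assume that someone who often picks the poorer of two options is exploring. After the rewards are swapped, however, the poorer option is usually the old favourite. A person with stubborn habits then earns a high exploration score without being any more curious.

Ecologists face something similar when they read merged land cover scores as percentages of habitat. The scores also depend on whether the source maps agree. A species living in badly classified country gets low values for nearly every habitat, and seems to avoid them all. In both fields, a second quantity feeds the score and is mistaken for the first.

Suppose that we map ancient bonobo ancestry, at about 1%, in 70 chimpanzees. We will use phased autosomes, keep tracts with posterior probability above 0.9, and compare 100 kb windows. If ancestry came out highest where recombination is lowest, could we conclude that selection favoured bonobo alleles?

Called ancestry is our score, and tract length is its second ingredient, as habit and map agreement were above. Low recombination preserves long tracts, which clear a threshold more readily. Those windows could look richer in bonobo ancestry with no help from selection. Unlike land cover certainty, though, the missing tracts cannot be read off the finished map, so we need other maps for comparison.

The conclusion would be premature. For Neanderthal ancestry, which is also old and rare, callers agree weakly at tens to hundreds of kilobases and well only above several megabases. Some callers and thresholds yield negative fine-scale correlations, probably from detection bias. To check chimpanzees, run several callers with both thresholded calls and mean posteriors. Separate scales by a maximal overlap Haar wavelet transform, and compare the maps with each other before comparing them with recombination. Treat a negative sign as a suspected artifact, especially if it changes between versions or appears only where they disagree.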